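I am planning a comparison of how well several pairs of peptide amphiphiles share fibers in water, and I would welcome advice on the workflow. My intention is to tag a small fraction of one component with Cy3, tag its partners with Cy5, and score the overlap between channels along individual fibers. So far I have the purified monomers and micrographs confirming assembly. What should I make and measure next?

Budget for both colors on every monomer, meaning 2n conjugates for n monomers and 2p samples for p pairs. Which component carries which dye can affect the average correlation and its distribution, even at 5 mol% far from the β-sheet region. Evidence across monomer families is limited, so this checks your system's sensitivity.

Calculate zero-shift normalized cross-correlation for each fiber without pooling the assignments. Abandon ranking by microscopy if switching colors rearranges the pairs or produces changes comparable to their separation.

Let untagged samples decide the order. Bring them to their circular dichroism plateau near 220 nm, hold total concentration constant, and vary the mole fraction x. A signal differing from xθA + (1 − x)θB by more than replicate error suggests mixing.

Then dilute equimolar and single-component fibers 100-fold into D2O, verifying that fibers persist. Provided the masses are distinguishable, fit each monomer's fully deuterated fraction to f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast fraction. Look for kinetics becoming alike, since segregated components can both slow too. Report a qualitative ranking supported by both techniques.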